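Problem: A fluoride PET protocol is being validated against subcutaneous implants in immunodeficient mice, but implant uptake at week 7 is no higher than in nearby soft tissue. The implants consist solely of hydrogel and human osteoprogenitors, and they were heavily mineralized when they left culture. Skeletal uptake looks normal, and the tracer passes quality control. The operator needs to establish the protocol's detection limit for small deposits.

Likely cause: The deposits may have resorbed. Without an osteoinductive factor, such implants can hold visible mineral through week 3 yet have little or none from about week 5, so waiting longer is unlikely to help.

Remedy: Check the implants by CT and histology, and exclude mineral-free ones from the detection limit. Repeat with fresh implants, pairing PET with CT during weeks 1 to 3. For longer protocols, include BMP-2 at implantation. Because few data support these dates, verify them with weekly CT of a small group through week 5.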